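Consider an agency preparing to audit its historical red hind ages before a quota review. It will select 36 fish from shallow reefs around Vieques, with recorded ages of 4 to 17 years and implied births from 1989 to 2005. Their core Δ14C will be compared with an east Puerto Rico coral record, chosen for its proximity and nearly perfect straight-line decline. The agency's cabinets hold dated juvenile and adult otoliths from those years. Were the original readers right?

The coral has been chosen for its location and its fit, and neither shows that it has the same Δ14C level as the fish. North Caribbean red hind mostly lie below this record, which may reflect locally higher Δ14C where the colony grew or the sampling of one colony in selected years. A core matched to a high, falling line receives too late a birth date. The audit would then accuse accurate readers of overcounting.

The first task is therefore to measure the difference in level. Draw about 8 to 10 samples from the cabinets to cover 1989 to 2005. Include age-0 otoliths and adult edges, the latter milled to about 0.2 mm along the ridges flanking the sulcus. Place each at the midpoint of its formation and let D be the mean of coral minus otolith Δ14C at those dates. Then

estimated age − true age ≈ −D / |slope|.

On a decline of 2.5‰ a year, for example, a D of 5‰ removes two years from every age. Scale the confidence limits of D likewise, and graph the individual differences through time.

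An offset within about a year, with no trend, allows the coral to stay. Any other outcome calls for a different reference, which a local series may supply. To construct one, extend the known-age sampling, regress Δ14C on formation date and compute 95% prediction intervals. Verify also that the juveniles occupy the water it represents.

Only then are the readers tested. Each core's date is its capture year, minus the recorded count, plus spawning time as a year fraction, plus half the core's span in years. Total the squared residuals from the accepted reference for the recorded ages and for shifts of ±1, ±2 and ±3 years. Where adjacent totals almost tie, a one-year bias could remain. The agency should retain its historical ages if the unshifted total is lowest, and revise none on the strength of the unchecked coral.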